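The fly driver VGAT-Gal4 is meant to confine a genetic manipulation to neurons that release GABA. In larvae it also reaches insulin-producing cells, which regulate growth. A change in body size may thus be assigned to GABA neurons when it arose elsewhere.

Similarly, immunologists use CD115 to count macrophages from the mouse abdominal cavity. Apparent dendritic cells carry it as well, and swell the total until a second stain, RELMα, separates them. Each tool takes in more cell types than its reputation suggests, and only independent identification reveals this.

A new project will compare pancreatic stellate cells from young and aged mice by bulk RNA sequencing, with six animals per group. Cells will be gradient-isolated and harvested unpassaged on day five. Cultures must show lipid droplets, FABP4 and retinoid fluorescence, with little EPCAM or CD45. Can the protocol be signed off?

Not while identity rests on traits that neighbouring cells may share, since whatever is selected will be reported as the intended type. Like the fly driver, these criteria admit an unrelated population. Mesothelial cells from the pancreatic surface can form roughly a third of a passing culture. If that share differs with age, a change in composition will read as stellate gene regulation. SCA1 supplies the second identifier, as RELMα does for macrophages, but it sits on the cell surface and so also permits live sorting. Add these steps.

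1. On day five, co-stain for SCA1 (fibroblasts) and GPM6A (mesothelium), scoring each against all nucleated cells.
2. Compare mesothelial Msln and Upk1b with fibroblast Dpt by qPCR.
3. If mesothelium is appreciable, sort both age groups for retinoid-positive, SCA1-positive cells lacking F4/80, CD31 and CD45.
4. Retest before sequencing. Msln and Upk1b should drop sharply while Dpt remains. No cutoff is validated, but start with at least 90% SCA1-positive and under 5% GPM6A-positive cells.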